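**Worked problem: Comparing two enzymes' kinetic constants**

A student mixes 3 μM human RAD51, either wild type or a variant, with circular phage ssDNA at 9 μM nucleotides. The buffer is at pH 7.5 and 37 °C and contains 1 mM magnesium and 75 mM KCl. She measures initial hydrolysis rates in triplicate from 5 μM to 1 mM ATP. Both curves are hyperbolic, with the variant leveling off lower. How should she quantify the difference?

The reactions contain 9/3 = 3 nucleotides per protomer, just enough DNA to accommodate the protein. This ratio deserves a glance in any RAD51 comparison because wild-type ATPase activity rises to an optimum and then drops as more ssDNA is supplied. At tens of nucleotides per protomer, the reference enzyme can slow enough to erase an almost twofold advantage over a variant. The student has no such surplus, and her substrate and buffer are those for which the optimum lies near stoichiometry. Ordinary Michaelis–Menten analysis is appropriate.

She should fit each data set to v = kcat[E][ATP]/(Km + [ATP]), setting [E] to the protomer concentration of 3 μM. With v in μM per minute, kcat is obtained per minute. After inspecting the residuals, she should tabulate kcat, Km and kcat/Km with confidence intervals and give the variant-to-wild-type ratio for each.

The lower plateau can be read at face value: the variant turns over ATP more slowly under these conditions. Whether it also exchanges DNA strands poorly requires a separate assay.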